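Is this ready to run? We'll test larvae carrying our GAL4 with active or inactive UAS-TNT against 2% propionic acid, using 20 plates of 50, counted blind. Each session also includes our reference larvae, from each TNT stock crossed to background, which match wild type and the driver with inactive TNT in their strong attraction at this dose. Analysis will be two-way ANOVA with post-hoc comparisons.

Comparing offspring of two effector stocks can mislead when one stock alters behavior unaided, because that change gets attributed to the targeted cells. Active UAS-TNT can apparently do this to larval attraction, even after backcrossing and at a dose saturating for wild type, so inactive TNT alone can leave you with a false requirement.

That needs driverless active larvae to underperform at the test concentration. Yours are among your reference animals, and they respond normally at 2%. There's no reason to change the dose or add anything. Go ahead, and conclude that the neurons are required at 2% if the silenced group falls below both the driven inactive group and the active reference.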